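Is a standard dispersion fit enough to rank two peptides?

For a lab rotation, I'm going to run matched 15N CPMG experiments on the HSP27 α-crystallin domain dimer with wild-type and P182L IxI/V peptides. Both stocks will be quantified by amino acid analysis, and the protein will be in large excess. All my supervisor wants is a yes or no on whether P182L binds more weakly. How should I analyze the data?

Most people would start with a two-state fit that gives free and bound protein the same R2, and that is the right choice for you.

Its weakness on this domain concerns absolute Kd, which comes out around an order of magnitude above the titration result. Anyone needing that number should titrate, and may have to constrain the bound population while fitting a separate bound R2. You only need an ordering, though, and for this pair CPMG and titration give similar ΔΔG values and the same order.

Fit each peptide's curves globally for the exchange rate and bound fraction pB, using the same residues where possible. With total sites P and total peptide L, calculate Kd = (1 − pB)(L − pB·P)/pB. Divide the mutant value by the wild-type value, carrying through the uncertainties in the fits and concentrations.

Stay with the standard model, and answer yes if that ratio exceeds one by clearly more than its uncertainty.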